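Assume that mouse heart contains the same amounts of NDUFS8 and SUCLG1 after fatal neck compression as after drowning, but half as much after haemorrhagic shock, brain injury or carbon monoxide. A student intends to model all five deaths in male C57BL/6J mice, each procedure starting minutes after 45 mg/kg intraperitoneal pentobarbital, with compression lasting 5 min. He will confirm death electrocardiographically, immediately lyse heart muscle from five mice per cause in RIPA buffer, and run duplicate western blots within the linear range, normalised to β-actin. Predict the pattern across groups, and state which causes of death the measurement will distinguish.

The blots should show two tiers. With neck compression set to 1, both NDUFS8 and SUCLG1 will be about 1 after drowning and about 0.5 after haemorrhagic shock, brain injury or carbon monoxide. The measurement will separate compression and drowning from the other three causes, but will not distinguish causes within either tier.

Within the linear range, half as much protein gives about half the normalised signal. A twofold difference should be resolvable with five inbred mice per group and duplicate blots, assuming typical variation of roughly 20%. Immediate lysis leaves little opportunity for post-mortem degradation.

Pentobarbital might seem a concern because it depresses respiration and can inhibit mitochondrial activity. However, every group receives the same dose just minutes beforehand, and a western blot measures protein amount, which enzyme inhibition does not itself alter. The anaesthetic is therefore very unlikely to create or erase a twofold gap. Since the two proteins follow the same pattern, the second corroborates the first without separating any additional causes.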